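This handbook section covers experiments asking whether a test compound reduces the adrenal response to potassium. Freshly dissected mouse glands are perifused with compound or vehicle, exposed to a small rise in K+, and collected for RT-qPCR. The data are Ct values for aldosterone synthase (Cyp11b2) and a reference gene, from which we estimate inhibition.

1. **Order females, starting with about six eight-week-old C57BL/6 mice per treatment.** This choice matters most. Our stimulus roughly doubles the transcript in female tissue, while males chosen to avoid estrous variation may give you nothing to inhibit. Dietary responses are a poor guide, since living mice of both sexes raise aldosterone on high potassium.

2. **Provide food containing less than 0.02% potassium overnight.** This presumably lowers baseline expression, but whether it is required has not been tested.

3. **Trim the fat and quarter each adrenal, keeping the glands separate.** Each mouse then provides its own control.

4. **Equilibrate for 30 minutes at 3 mM K+.** Use carbogen-gassed medium at 37°C and 0.15 mL/min so the tissue stays oxygenated as it settles.

5. **Apply compound or vehicle for 60 minutes.** Give another group 10 nM tacrolimus, which should abolish induction and show that inhibition is detectable.

6. **Raise all pieces of one gland to 5 mM K+ for 90 minutes.** Hold the opposite gland at 3 mM and continue treatment in both, so that only potassium differs.

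7. **Calculate fold change as 2^(−ΔΔCt).** Here ΔCt is Cyp11b2 Ct minus reference Ct, and ΔΔCt is stimulated minus control ΔCt. Compare treatments using one ΔΔCt per mouse, since the animal is the replicate.

8. **Confirm induction in a vehicle-only pilot before testing compounds.** Expect a shift of about one cycle. If it is missing, check sex and diet before strengthening the stimulus.

9. **Size the main experiment at roughly 16s²/d² mice per group.** This gives 80% power when s is the pilot standard deviation and d is the difference sought in cycles.

10. **Analyze any males separately.** Pooling can halve the apparent effect. Their nonresponse is thinly documented and unexplained, so other conditions or strains may work, but verify that beside female controls. Do not apply this restriction to human tissue.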